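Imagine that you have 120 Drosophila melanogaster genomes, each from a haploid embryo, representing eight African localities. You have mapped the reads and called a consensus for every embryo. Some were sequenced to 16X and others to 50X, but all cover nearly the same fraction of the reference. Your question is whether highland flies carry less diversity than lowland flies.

Before answering, draw a picture. Put depth along the bottom. Up the side, put distance to the reference, and then mean distance to a fixed panel about equally related to all eight localities. Expect a rise that flattens, because even nearly complete genomes miss differences when they are shallow.

Now, you may want to keep just the sites called in everyone. But which sites fail? The variable ones fail most, and you have given them 120 chances. Your picture may look better because you have thrown away most of what you came to measure.

So make your cut among the flies, at the depth where your own curve flattens. Mask doubtful calls in each genome. For each retained pair, divide differences by all sites called in both, and average within localities, arm by arm.

What if a highland locality lacks two deep genomes? Divide its diversity by that of equally shallow genomes from one well-sampled locality, over matching regions. And before you credit altitude, check the remaining slope and repeat without inversions and admixed tracts.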